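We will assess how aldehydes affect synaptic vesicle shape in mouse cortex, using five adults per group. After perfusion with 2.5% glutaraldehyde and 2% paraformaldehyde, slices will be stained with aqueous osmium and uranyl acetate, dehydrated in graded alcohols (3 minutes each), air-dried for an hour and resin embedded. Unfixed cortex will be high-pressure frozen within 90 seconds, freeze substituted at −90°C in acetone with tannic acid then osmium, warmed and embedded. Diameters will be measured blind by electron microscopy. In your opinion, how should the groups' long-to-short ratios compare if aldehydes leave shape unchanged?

If aldehydes do nothing to shape, I would expect equal ratios only if everything else distorts both groups equally. Section compression and measurement noise push ratios slightly above one, but with the same resin and cutting they should largely cancel. Dehydration does not cancel, because the groups undergo quite different treatments.

Graded alcohols alone would worry me only moderately, since osmicated membranes kept under liquid generally retain their form with some shrinkage. What stops me is the hour of air-drying before embedding. As alcohol evaporates, menisci retreat through tissue that has no resin to support it. For spaces tens of nanometres across, I estimate capillary pressures of roughly a megapascal or more. Fixation will not reliably protect against that, and an hour is ample for thin slices to dry. I would expect collapsed terminals and squashed or angular vesicles, which resin will then preserve. The frozen tissue passes from acetone into resin without drying.

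How much distortion would matter? A 40 nm vesicle deformed to 44 by 36 nm already has a ratio of about 1.2. Drying could readily do that, and flattening in random directions would not average away, because each profile's longer axis is always the numerator.

I also wonder about the 90 seconds before freezing. Ischaemia could change vesicle release and numbers, but it is unlikely to reshape the remaining vesicles comparably.

So I expect the aldehyde group to show higher, more variable long-to-short ratios, with the frozen group nearer one, even if aldehydes leave shape unchanged. Blind measurement would faithfully record a processing artefact. I would omit the air-drying and keep slices submerged through resin infiltration. To isolate the aldehyde effect, I would also high-pressure freeze perfusion-fixed cortex and substitute and embed it alongside the unfixed tissue. Those two groups should then match if aldehydes have no effect.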